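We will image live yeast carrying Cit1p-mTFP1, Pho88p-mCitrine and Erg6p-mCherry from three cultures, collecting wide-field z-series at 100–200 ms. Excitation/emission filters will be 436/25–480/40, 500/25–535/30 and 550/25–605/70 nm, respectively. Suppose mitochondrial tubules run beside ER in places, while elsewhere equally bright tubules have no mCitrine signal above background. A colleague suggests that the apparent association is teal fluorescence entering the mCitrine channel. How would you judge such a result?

Let's sit on an mTFP1 molecule in the mitochondrial matrix. When the mCitrine filters come in, we receive light at about 488 to 513 nm. That catches the edge of our absorption spectrum, and our emission tail extends into the 520 to 550 nm window, so the colleague's mechanism is physically possible.

But we would behave the same way in every tubule. At fixed settings, leakage is a fixed fraction of teal brightness and draws a faint copy of the whole mitochondrial network. Equally bright tubules with no mCitrine signal put that fraction below background. To explain the association, it would have to be much larger in selected tubules containing the same fluorophore, and we have no reason to expect that. Leakage would also lie on top of a tubule, whereas we see signal running beside it.

Now we follow the organelles through acquisition. Each exposure lasts 100 to 200 ms, but a stack takes seconds, during which a tubule can shift slightly. Together with wide-field blur, that could confuse gaps of a few hundred nanometres. It would not create an ER strand, and extended stretches of cortical mitochondria are fairly stable over that interval. We can compare individual planes to avoid overlaps produced by projection.

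We would therefore judge the apposition to be real at light-microscope resolution, with the mCitrine-negative tubules serving as an internal control against bleed-through. A Cit1p-mTFP1-only strain could put a number on the residual leakage, but the reading does not depend on it. We should describe mitochondria as running close to ER in places, since membrane contacts of tens of nanometres are below our resolution.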